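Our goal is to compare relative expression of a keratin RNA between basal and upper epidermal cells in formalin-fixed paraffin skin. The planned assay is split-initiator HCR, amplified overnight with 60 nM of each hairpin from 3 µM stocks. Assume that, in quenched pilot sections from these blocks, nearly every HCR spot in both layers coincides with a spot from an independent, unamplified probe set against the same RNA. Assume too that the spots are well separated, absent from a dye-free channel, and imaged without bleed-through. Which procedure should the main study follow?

Keep the pilot's conditions unchanged, including 60 nM hairpins, because the agreement between the two probe sets supports counting under exactly those conditions.

In paraffin tissue, a night of amplification at this concentration can add nonspecific spots. Where their contribution is unknown, it is worth comparing 6 and 60 nM on neighboring positive sections, with and without probes. However, a false HCR spot of any origin would have no reason to coincide with an independent probe set that uses no amplification. Here nearly all spots have such a partner in both layers, and crowding, bleed-through and autofluorescence do not account for the match. False spots are not materially inflating these counts.

The main study will follow these steps.

1. Prepare, probe and wash the sections as in the pilot. Include a probe-free section and a hairpin-free section in each batch to monitor probe-independent signal and autofluorescence.
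2. Dispense 2 µL of each 3 µM hairpin stock per slide into separate tubes. Hold them at 95 °C for 90 seconds, then allow 30 minutes of cooling at room temperature away from light.
3. While the tubes cool, cover the sections with amplification buffer for 30 minutes.
4. Mix the hairpins into amplification buffer to make 100 µL per slide. Apply, add coverslips, and incubate in the dark at room temperature for 12 to 16 hours, matching the pilot's timing.
5. Give successive washes of 5, 15, 15 and 5 minutes in 5× SSC containing 0.1% Tween 20.
6. Use the pilot's quenching, microscope settings and spot threshold for every section.
7. Outline the cells, assign each to its layer, and compare spots per cell between layers within each donor.

The results will be expressed as relative spot counts. Showing that the detected spots are real does not establish that every molecule was detected, and this question does not require absolute numbers. We will proceed at 60 nM overnight without a dilution series.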